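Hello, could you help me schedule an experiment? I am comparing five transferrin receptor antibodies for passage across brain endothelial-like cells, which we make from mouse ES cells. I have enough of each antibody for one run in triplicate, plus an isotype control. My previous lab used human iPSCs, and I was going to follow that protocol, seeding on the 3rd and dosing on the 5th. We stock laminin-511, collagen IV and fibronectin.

Move dosing to the 10th or 11th. Your mouse cells need about a week to seal, and on the 5th leakage could hide the differences between your antibodies. Coat with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), which should give roughly double the resistance of laminin-511. Replace the medium every day, keeping retinoic acid at 10 µM, and measure blank-subtracted resistance multiplied by area. Expect low readings initially. Lines may differ, so let your own plateau, within days 5–10, fix the date, and spend antibody only on inserts reaching 300 Ω·cm².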